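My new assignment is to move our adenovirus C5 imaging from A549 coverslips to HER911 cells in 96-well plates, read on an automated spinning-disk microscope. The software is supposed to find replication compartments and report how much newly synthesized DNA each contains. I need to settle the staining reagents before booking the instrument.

The natural first move is to scale down the A549 recipe of ethynyl-deoxycytidine and copper click. But in HER911, as in HEK293, that leaves replicating viral DNA without useful signal, so the software would be measuring background.

My wells will instead receive 50 µM 5-vinyl-2′-deoxyuridine over hours 16–20 of infection, with a few left unlabeled. Once fixed and permeabilized, they'll get fresh AO-6MT, the intercalating acridine orange–tetrazine, at 50 µM in PBS for 4 hours at 37°C. XFD488-6MT and 5-TAMRA-6MT fail at this job, so AO-6MT goes on the order.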